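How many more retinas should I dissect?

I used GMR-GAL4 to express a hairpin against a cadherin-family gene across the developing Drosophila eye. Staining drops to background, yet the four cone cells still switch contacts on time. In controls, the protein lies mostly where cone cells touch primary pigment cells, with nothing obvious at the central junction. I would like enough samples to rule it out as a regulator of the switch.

Knocking a gene down everywhere and counting more eyes is the standard route, but it can miss an adhesion protein at any sample size. Competing junctions may all change together and keep their balance.

Spend those dissections on small, marked RNAi clones. For every ommatidium, note which cone cells and which primary pigment cells express the hairpin. Your staining makes the primaries especially interesting, because a protein at the quartet's rim can affect the exchange at its center.

Keep separate tallies for knockdown in the pair losing contact, the pair gaining it, and the primaries, splitting each by one cell or both. A combined tally dilutes the sensitive classes. Once controls have switched, score ommatidia as unswitched, stuck at a four-way vertex, completed, or missorted. Compare defective over total in each class with unaffected ommatidia in that retina and with your eye-wide knockdown.

Extra failures in mixed ommatidia would suggest that an imposed imbalance disrupts switching, without proving that a natural one drives it. For now, report normal intercalation after uniform knockdown, with residual activity possible and neighbor differences untested.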